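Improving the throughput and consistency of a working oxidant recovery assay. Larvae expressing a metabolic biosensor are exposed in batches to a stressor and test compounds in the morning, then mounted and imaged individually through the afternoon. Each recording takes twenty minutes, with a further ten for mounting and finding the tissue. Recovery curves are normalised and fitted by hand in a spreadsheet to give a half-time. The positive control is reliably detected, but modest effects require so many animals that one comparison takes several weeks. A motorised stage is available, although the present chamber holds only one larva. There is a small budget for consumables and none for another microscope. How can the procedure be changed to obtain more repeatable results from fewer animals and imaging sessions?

Image several larvae in parallel and give each the same interval between exposure and recording. At present, afternoon animals have had hours longer to recover or deteriorate, which is probably a major source of scatter.

Cast a row of slots in 1 to 2% agarose in a glass-bottomed dish, using a printed mould, and secure six to eight larvae with a thin layer of 0.8% low-melting agarose. Save their positions and cycle through them with the stage, aiming for at least five images per half-time. Six larvae at five seconds each allow a 30-second interval. If recovery is faster, use three or four. Separate wells are better when compounds must remain present.

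Stagger exposures to match imaging slots, and mount the next dish while one records. Record a baseline and apply the oxidant on the stage, so each larva provides its own reference. Include vehicle and treated siblings in every run, randomise positions, and keep age, temperature and anaesthetic constant. Check with dye that washout is even.

For compounds with weak effects, pilot adding them for only the final hour while keeping the full stress period. Continuous exposure can mask an effect, as with methotrexate in stressed beta cells, possibly because it stops the NADP+ pool expanding. Other compounds may need different timing.

Replace hand fitting with one script using fixed normalisation and exclusion rules. Leave the plateau free and measure half-time against each larva's own recovery, since a compound can change how far the signal recovers without changing its speed. Analyse log half-times and plateau shifts separately with run as a block, or use area under the curve when traces don't plateau.

Begin by reanalysing existing recordings for time-of-day drift, missed plateau shifts and whether shorter recordings would suffice. Then validate the new setup with a submaximal positive control and use its variance to set sample sizes.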